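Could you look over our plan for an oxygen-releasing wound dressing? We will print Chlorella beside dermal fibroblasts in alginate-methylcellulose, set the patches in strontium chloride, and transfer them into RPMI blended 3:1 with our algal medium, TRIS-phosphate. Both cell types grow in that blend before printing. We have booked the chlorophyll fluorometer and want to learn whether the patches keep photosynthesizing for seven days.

Add one step: immediately after draining the strontium, cover the patches completely with TRIS-phosphate for five minutes, then switch to your blend. Make it with 0.75 g/L sodium nitrate instead of ammonium chloride to protect the fibroblasts. Allow the full time, because brief rinsing gives little protection.

Printed Scenedesmus transferred directly can look normal yet die within days, so growth before printing is no guarantee. The remedy is unproven for Chlorella. Check it by following photosynthetic yield on days one, four and seven in soaked patches, unsoaked patches and algal patches kept in TRIS-phosphate.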